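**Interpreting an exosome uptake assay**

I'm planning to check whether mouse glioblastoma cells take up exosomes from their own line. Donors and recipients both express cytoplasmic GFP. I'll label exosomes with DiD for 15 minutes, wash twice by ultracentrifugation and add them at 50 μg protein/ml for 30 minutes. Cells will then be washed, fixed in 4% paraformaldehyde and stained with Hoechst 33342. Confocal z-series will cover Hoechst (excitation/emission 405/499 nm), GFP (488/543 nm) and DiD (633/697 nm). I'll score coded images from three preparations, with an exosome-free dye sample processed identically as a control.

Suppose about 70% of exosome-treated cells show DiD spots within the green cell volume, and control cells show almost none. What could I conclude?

Let's ask what else could put a far-red spot inside a green cell. The GFP is bright, so we might suspect bleed-through. But GFP is essentially not excited at 633 nm, and its emission peaks near 510 nm with very little left at 697 nm. Even with simultaneous scanning, any leak would follow the diffuse green cytoplasm. Our control cells contain the same GFP and show almost no spots at the same settings. The small amount of donor GFP in an exosome would be far too dim to leak where a whole cell does not, so we can dismiss this.

Next, DiD can form aggregates that pellet and look like vesicles. That could be a large effect, but we have taken dye alone through the same spins and incubation, and it gives almost nothing. Aggregates would have to form or carry over much more efficiently with exosomes present to explain 70% of cells, which makes them an unlikely main source.

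Finally, could the spots be sitting on the surface? Our axial resolution is roughly 0.7–1 μm, so a particle on a thin cell edge can appear to be inside. The cell body is several micrometres thick, though, and spots surrounded by GFP in orthogonal views there are convincingly internal. Thirty minutes is ample for endocytosis at culture temperature. Surface binding might trim the percentage, but is unlikely to account for the whole result.

We can conclude that these cells take up labelled material from their own line's exosome preparation, most plausibly the vesicles themselves, with about 70% detectably positive within 30 minutes at this dose. Since DiD follows membrane, we have not shown fusion or cargo delivery to the cytosol, and the spots are probably endosomes. GFP overlap tells us only where the spots lie, because donor and recipient GFP are indistinguishable.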